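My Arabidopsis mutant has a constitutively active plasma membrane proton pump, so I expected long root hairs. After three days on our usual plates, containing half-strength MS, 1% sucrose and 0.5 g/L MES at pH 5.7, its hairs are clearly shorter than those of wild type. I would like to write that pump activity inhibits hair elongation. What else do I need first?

You need to repeat the comparison with stronger buffer. Activated pumps can overwhelm 0.5 g/L MES, acidifying the agar enough to shorten the root's own hairs.

Sow both genotypes on your usual plates and on plates with 10 mM MES (1.95 g/L anhydrous), all adjusted to pH 5.7 with KOH. Image them at the same age. Calculate mutant minus wild-type length on each medium, and test the genotype-by-buffer interaction with seedlings or plates as replicates. If the deficit vanishes or reverses at 10 mM, it points to acidified medium, and your proposed conclusion would mislead.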